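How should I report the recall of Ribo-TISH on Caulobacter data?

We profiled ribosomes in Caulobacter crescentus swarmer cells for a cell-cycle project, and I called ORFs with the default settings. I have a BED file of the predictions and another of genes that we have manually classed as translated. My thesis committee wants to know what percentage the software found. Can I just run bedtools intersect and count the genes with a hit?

By default, one shared base counts as a hit. In bacteria, Ribo-TISH tends to call short pieces inside genes, so that percentage could be around ten times the share recovered at anything near full length. Matching stops will not rescue it, since even a tiny in-frame piece ends where its gene does.

Use coding coordinates and demand 70% overlap both ways:

`bedtools intersect -u -s -f 0.7 -r -a curated.bed -b ribotish.bed | wc -l`

Divide by your number of translated genes. Make this your headline figure, bearing in mind that the cutoff is a convention, and show the results for `-f 0.01` and `-f 0.9` beside it. A large gap suggests truncation. Check by browsing the genes that pass only the loosest setting, because overlapping neighbors can also produce hits.

If you claim the correct frame, require an identical stop on top of the overlap. If you have genes classed as untranslated, score them the same way and give the unmatched fraction as specificity. Calls outside your labeled genes count neither for nor against the program.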